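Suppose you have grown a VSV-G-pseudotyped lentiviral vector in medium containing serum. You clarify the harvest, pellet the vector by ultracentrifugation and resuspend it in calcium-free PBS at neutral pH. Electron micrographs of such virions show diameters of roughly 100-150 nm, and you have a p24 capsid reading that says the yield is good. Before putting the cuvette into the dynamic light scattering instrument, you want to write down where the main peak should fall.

Notice that you poured away the serum while concentrating the virus. Serum proteins keep these particles apart. Without them, virions stick together despite their negative charge, possibly through envelope glycans. So write down 400-500 nm, with some free particles alongside. Predicting from the micrographs could leave you three- to fivefold too low.

To test this, add 10% serum to aliquots at several vector dilutions, because serum per virion is what counts. Stay below pH 7.4, since serum and calcium can form different aggregates above it. Divide the large peak's intensity by that of the free-virus peak. This ratio should fall steeply as dispersed particles appear near 60-100 nm.

Serum also scatters light, which lowers the ratio by itself. Therefore, run a matching mock harvest at the same settings, and pass spare aliquots through a 0.2 µm filter. Dispersed vector keeps its signal, whereas clustered vector loses its large peak.

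These sizes come from one laboratory, and other formulations may differ, so try the titration on your own material.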